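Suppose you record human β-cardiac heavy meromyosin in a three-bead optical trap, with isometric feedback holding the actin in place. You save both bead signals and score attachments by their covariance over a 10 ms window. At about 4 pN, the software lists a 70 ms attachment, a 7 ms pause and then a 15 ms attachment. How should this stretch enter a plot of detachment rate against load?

Read the force trace before counting two events. Under feedback, covariance can rise for a few milliseconds within an apparent attachment, and even a detector requiring a full return to the unbound level can call this a detachment. If myosin stayed bound, the lifetime is cut short and its baseline is taken under load, which can bias the plot.

Such rises have been noticed with this protein on one instrument, and their frequency is unknown. They might reflect a conformational change, motion from the feedback, or rapid release and rebinding. The following procedure is workable, though unvalidated.

1. Keep the 10 ms window (8–15 ms is suitable). Fit two Gaussians to 30 s of covariance values. Select events running from the unbound peak to the bound peak and back, timing their edges at the threshold that best separates the distributions.
2. Overlay motor-bead force from gaps under 20 ms, twice the window, on clear detachments at similar loads. Use nearby unbound stretches to set the baseline tolerance. The comparison tells you nothing near zero load.
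3. Merge across such a gap only if force holds longer than after a real detachment and never returns to baseline. Joining true rebindings would inflate lifetimes.
4. Only now discard events under 20 ms. Filtering first would remove the 15 ms piece unexamined.
5. Average force from 2 ms after attachment to 2 ms before final detachment. Subtract the baseline 4 ms after detachment, having confirmed that force relaxes by then.
6. Fit rates with and without merging, and state the fraction merged. Single-pass detection suffices if the fits barely differ.

If 7 ms is too brief to judge on your instrument, report both fits or use faster feedback. Otherwise, enter one 92 ms attachment if force holds when real detachments have already relaxed, and only the 70 ms attachment if it relaxes as they do.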